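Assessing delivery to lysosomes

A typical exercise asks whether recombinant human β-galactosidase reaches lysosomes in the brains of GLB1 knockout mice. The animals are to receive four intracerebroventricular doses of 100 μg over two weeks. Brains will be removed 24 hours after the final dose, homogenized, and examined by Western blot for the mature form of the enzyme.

A one-day interval can mislead when the aim is to see X-gal staining in hippocampal neurons after a single dose. This design uses repeated doses and a blot, and mature enzyme is present in brain 24 hours after the fourth dose.

Load purified enzyme as the precursor standard next to treated and untreated knockout homogenates. A band roughly 20 kDa below the precursor in treated brain indicates lysosomal delivery, although it does not identify the cells involved. No longer wait is needed, so harvest at 24 hours as scheduled.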